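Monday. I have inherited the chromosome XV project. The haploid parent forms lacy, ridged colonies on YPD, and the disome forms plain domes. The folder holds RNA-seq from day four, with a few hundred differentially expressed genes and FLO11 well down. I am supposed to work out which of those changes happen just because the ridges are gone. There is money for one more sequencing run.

My first thought is to flatten the parent by deleting FLO11. But then both strains would lack ridges and be short of Flo11, and I couldn't say which explained a match. That deletion disturbs many genes, pulling down FLO10 and even the upstream regulators TEC1 and MGA1. Losing ridges may do hardly anything.

So I need to flatten the colony with FLO11 still on. I'll make two cis3Δ isolates, plus two of flo11Δ to probe Flo11 loss, and run them with the parent and disome. I can't assume cis3Δ behaves the same in every background, so I'll check its shape and that most FLO11 RNA remains.

I'll normalize without XV, take log2 ratios to the parent, and subtract one for the disome's XV genes. Then I'll plot each deletion against the disome and compare the sizes of the biggest changes, because correlation could conceal the difference.

The quietest equally smooth mutant sets my estimate. Changes of similar size everywhere are shape candidates. Those shared only with flo11Δ fit reduced Flo11, and disome-only changes suggest other effects of XV.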